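Someone staining neurons with fluorescent DNase I would reasonably take brightness to mean unpolymerized actin, the probe's intended target. However, mitochondria and the ends of actin filaments also light up. Their contribution probably inflates readings in the crowded centre of a growing tip, masking some enrichment at its edge.

Similarly, the assembly of non-infectious virus-like particles is often scored by how much structural protein can be spun out of culture fluid. A mutant that makes no recognisable particles can score well, probably by shedding aggregates on bits of membrane. Each assay detects a wider class of things than its name implies, and so overcounts.

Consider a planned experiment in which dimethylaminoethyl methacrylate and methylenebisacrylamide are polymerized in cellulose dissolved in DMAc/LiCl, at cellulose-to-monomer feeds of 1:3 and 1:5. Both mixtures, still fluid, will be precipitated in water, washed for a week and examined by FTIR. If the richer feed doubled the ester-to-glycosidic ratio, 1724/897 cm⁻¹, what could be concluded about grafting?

Precipitation gathers material as indiscriminately as pelleting does, and the ester band, like the stain, cannot tell its sources apart. The unwanted source here is crosslinked methacrylate microgel, which becomes embedded in the cellulose and survives washing. It can exceed the remaining ester signal roughly tenfold or more. A doubled ratio would thus show more retained polymer, while grafting might not have risen at all.

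To compare grafting, exploit the particles' size, about 30 µm, before any water is added. Dilute each mixture fivefold with DMAc/LiCl, sediment the microgel at about 1,450 × g for ten minutes, and filter the supernatant through a 10–16 µm sinter. Check that the washed pellet lacks the 897 cm⁻¹ band, since losing cellulose could leave an unrepresentative filtrate. Then precipitate, wash and dry the two filtrates, and compare their ratios as relative indices.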